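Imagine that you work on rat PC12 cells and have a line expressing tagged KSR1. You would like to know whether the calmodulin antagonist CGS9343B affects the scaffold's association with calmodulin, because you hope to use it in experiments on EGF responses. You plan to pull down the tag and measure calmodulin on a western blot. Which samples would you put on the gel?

Most of us would try vehicle and drug on resting cells first, and drop the compound if the bands matched. That test cannot detect a drug that prevents a change caused by stimulation.

This is just how CGS9343B behaves in starved mouse embryo fibroblasts with about nine times the usual KSR1. Resting binding is untouched. Add EGF, however, and control cells lose almost all the complex in a minute or so, while treated cells keep theirs. The antagonist leaves you with more complex! For PC12 cells, that is a reason to check.

So begin with 100 ng/ml EGF alone for 0, 1, 5 and 10 minutes in starved cells. Then starve for 16 hours in vehicle or 40 μM drug, and harvest each with and without 10 minutes of EGF. Keep 1 mM calcium in your lysis and wash buffers, because chelating it destroys binding. Divide calmodulin by precipitated scaffold, call resting vehicle 1, and subtract resting from stimulated. Minus one means complete loss, and zero means none.

Put all four samples on the gel, and judge the drug by the change within each pair.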